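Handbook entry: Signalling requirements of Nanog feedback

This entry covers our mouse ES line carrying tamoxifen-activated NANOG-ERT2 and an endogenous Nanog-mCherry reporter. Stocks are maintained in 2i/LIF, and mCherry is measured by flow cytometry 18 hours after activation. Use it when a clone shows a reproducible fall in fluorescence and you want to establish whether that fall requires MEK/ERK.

1. Base the test on serum/LIF plus 1 µM PD0325901 alone, which sustains ERK suppression and abolishes autorepression. Repression persists in 2i, but its CHIR99021 brings phospho-ERK back from about 8 hours after feeding, even without tamoxifen.

2. Alongside it, run serum/LIF with no inhibitor, 3 µM CHIR99021, and both drugs to separate their effects. Include our stock medium, and allow two passages for adaptation.

3. Blot phospho-ERK and total ERK at 1, 4, 8, 12, 16 and 24 hours, with PD0325901 and 2i samples sharing a membrane. Findings differ between labs, so verify each clone.

4. Give every medium its own uninduced control, because baselines differ. Compute 1 − (induced/uninduced) from background-subtracted medians in at least three biological replicates.

5. Verify NANOG activation in all media, because weak activation mimics lost feedback.

6. Score dependence when repression disappears under lasting suppression yet remains where phospho-ERK recovers. Confirm with 2 µM SU5402 without CHIR99021, which blocks the pathway upstream. Independence requires repression despite verified suppression for all 18 hours.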